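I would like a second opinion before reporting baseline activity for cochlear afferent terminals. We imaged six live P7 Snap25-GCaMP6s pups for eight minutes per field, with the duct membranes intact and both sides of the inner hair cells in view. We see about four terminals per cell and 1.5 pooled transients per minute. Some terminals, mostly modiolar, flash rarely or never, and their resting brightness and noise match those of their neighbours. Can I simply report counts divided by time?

These flashes arise when hair cell transmitter release raises calcium in a terminal, and they are counted when the fluorescence clears the noise. Severe undercounting is a concern when indicator is scarce, as seems to happen after neonatal viral delivery. Your indicator is transgenic, your quiet terminals are as bright as the others, and your pooled rate is typical. Go ahead and divide counts by time. Lower modiolar activity is expected. Give the fraction of visible terminals active within eight minutes, and describe the events as detected calcium transients.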